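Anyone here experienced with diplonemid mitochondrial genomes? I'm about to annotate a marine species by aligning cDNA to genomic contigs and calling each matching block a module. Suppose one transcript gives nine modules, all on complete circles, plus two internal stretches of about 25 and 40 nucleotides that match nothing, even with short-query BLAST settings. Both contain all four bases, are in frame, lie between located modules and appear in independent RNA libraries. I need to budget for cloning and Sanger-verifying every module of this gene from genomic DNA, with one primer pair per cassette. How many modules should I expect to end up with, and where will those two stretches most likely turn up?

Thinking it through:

The obvious count is eleven, with two cassettes missing from the assembly. Independent libraries and an intact frame make artifacts unlikely, and the presence of all four bases rules out simple uridine appendage at the junctions. Missing circles remain possible, since nine complete ones say nothing about others. Strings of tiny modules could also escape BLAST, but you would need several in a row to fill 25 or 40 bases, and that would have to happen twice.

All of this assumes that cDNA resembles its template, though. Diplonemid mitochondria also carry out C-to-U and A-to-I substitution editing, sometimes in clusters dense enough to alter a large share of the positions over a few dozen bases. Such a stretch would be reproducible, in frame and composed of all four bases, yet offer BLAST no usable seed. If it lay at the end of a module, the alignment would stop early, and you would mistake the edge of the matching block for the edge of the module. The DNA would already be in your assembly, directly beside a block you had located.

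You can test that before ordering anything. Extend the neighboring blocks into their cassettes by the missing lengths and compare them with the cDNA, treating A and G as one letter and C and T as another. Editing should give a continuous match in which the differences run from genomic A to cDNA G and from genomic C to cDNA T. Only if that fails would I look for additional cassettes.

With moderate confidence, I'd expect nine modules, with both stretches turning up as heavily edited ends of adjacent modules on the circles you already have. Budget for nine primer pairs, designed from genomic sequence and placed far enough out to include those extensions.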